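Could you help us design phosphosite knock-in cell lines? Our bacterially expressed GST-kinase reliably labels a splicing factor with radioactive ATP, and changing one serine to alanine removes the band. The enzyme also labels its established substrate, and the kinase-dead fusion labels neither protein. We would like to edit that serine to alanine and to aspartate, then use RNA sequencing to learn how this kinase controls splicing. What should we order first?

Order the protease for your fusion's cleavage site first. The whole design assumes that the kinase itself targets this serine, but GST-fusion preparations can label proteins that the free kinase does not. Your serine mutant locates the phosphate, and the dead kinase would lose genuine and tag-enabled activity alike. You could spend months editing a site and attribute the phenotype to the wrong enzyme.

Divide one batch, digest half, and remove the released GST and protease. Mock-digest the other half and inspect both on a stained gel. Prepare a His-tagged version too. Assay all three on the splicing factor and the established substrate, in the linear range, with matched molarity, time and exposure. For each, divide the splicing factor signal by the established substrate signal after subtracting background.

If the ratios agree, proceed with editing, and test whether the site responds to loss of the kinase in cells, which no purified reaction can establish. If digestion removes only the splicing factor band, hold the order, because your link to this kinase rests on the tagged preparation.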